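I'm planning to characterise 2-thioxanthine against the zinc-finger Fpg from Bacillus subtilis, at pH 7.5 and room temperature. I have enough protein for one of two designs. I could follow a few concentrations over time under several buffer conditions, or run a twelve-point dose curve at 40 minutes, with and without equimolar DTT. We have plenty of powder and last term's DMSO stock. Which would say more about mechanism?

Consider what each design would see if the enzyme were being steadily used up. An irreversible reaction eventually nears completion whether it runs at full speed or half speed, so one late reading can erase the difference that reveals its chemistry.

You have reason to suspect such a reaction. In DMSO, 2-thioxanthine can form a disulfide that attacks the zinc finger of Lactococcus Fpg, although the pure thione does nothing at 400 µM. At 10 mM compound, equimolar thiols slow zinc loss only 1.5- to 2-fold. If your enzyme is similar, the two dose curves could lie close together, and you would dismiss oxidation wrongly.

Take the time courses, and make zinc release the readout, because poor rescue by DTT cannot clear a compound of oxidation. Mix 5 µM enzyme with 100 µM of the zinc dye PAR in EDTA-free buffer, and record absorbance at 500 nm for an hour. Compare compound alone, with equimolar DTT, and with fivefold excess TCEP, including solvent and enzyme-free blanks. Before spending any protein, look for disulfide in last term's stock by LC-MS, and prepare fresh reduced compound without DMSO to run alongside it.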